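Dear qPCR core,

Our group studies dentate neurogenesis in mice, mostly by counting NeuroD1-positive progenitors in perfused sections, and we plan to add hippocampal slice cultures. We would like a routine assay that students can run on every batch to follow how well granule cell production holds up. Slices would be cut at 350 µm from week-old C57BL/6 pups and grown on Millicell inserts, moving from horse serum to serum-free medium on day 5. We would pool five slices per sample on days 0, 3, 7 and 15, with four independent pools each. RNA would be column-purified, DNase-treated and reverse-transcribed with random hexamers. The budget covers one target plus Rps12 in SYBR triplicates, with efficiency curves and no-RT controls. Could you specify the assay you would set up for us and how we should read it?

The main choice is the target, because a single transcript has to represent granule cell production in RNA from the whole slice. Neurod1 is the natural candidate given your histology, but counting stained cells lets you select bright nuclei in the subgranular zone, and extraction removes that information. Neurod1 mRNA persists in differentiated granule cells and is also expressed in pyramidal neurons. These cells greatly outnumber progenitors, so the signal could hold steady while production collapses, or fall simply because existing neurons die.

Dcx has a related weakness. In week-old hippocampus, many neurons born before slicing are still immature, so a decline could mostly reflect their maturation. Mki67 would pick up the glia that divide after cutting. Eomes, which encodes Tbr2, is a better fit because it is expressed transiently in intermediate progenitors and switches off as they become neurons. Cajal-Retzius cells may contribute some signal, but that background should be much smaller.

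Eomes will be less abundant, although five pooled slices should provide enough RNA, and your efficiency curves can establish the quantification limit. Rps12 pseudogenes could amplify from genomic DNA, but DNase and no-RT controls cover that. Glial growth and neuronal loss will change the tissue that Rps12 represents, so small shifts in the ratio deserve little weight. The medium change also coincides with ageing in culture, which prevents attributing a decline to serum withdrawal but does not hinder batch comparisons.

I would set up Eomes against Rps12, using intron-spanning Eomes primers and your sampling as proposed. Express efficiency-corrected values relative to day 0, compare batches at matching days, and read the result as relative neurogenic progenitor abundance. As one precaution before routine use, check that the time course tracks EdU-labelled, Prox1-positive cell counts in sister slices, since progenitors may persist without yielding surviving neurons. I am confident that Neurod1 risks giving false reassurance, and moderately confident that Eomes will track production well enough for batch monitoring.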